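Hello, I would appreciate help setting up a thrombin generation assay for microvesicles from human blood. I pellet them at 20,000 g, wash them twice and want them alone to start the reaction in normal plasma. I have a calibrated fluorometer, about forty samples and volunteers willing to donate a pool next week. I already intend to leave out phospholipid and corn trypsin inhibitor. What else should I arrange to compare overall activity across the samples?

Order inhibitory antibodies against human tissue factor pathway inhibitor (TFPI). Your omissions are sensible, but TFPI will still hold weak samples back, giving irreproducible curves that outlast the run. Those yield no total area and an exaggerated peak.

Before your volunteers arrive, also obtain citrate tubes with low contact activation, such as Sarstedt Monovette 0.106 M, to help keep blanks flat. Discard the first tube. Spin at 2,000 g for 15 minutes, pool, respin and freeze at −80°C.

On the day, give thawed plasma 15 minutes with antibody at 37°C. Try 100 µg/mL first, then titrate. Use this plasma throughout, including calibrators. To 70 µL, add 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Warm for 10 minutes, dispense calcium and substrate, and read for 90 minutes.

Try healthy-donor vesicles and treated blanks first, especially as the tube advice is less firmly established. The former must finish and the latter must stay flat. Then compare peaks, aiming for duplicate variation below roughly 10%.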